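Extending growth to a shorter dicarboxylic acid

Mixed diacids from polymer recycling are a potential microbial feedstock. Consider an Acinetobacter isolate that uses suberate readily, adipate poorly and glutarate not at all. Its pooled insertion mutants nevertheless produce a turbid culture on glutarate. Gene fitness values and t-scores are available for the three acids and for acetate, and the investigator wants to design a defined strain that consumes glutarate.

Fitness approximates log2(final abundance/initial abundance), normalized to a typical gene. Against a nongrowing background, even marginal growth produces great enrichment. Deleting the leading gene may therefore yield a strain that hardly grows, particularly if a second repressor restricts another part of the pathway. A library of single disruptions cannot test that combination.

To identify a second repressor, retain every regulator with glutarate fitness above 1 and t above 4, however distant from the leader. Give priority to those strongly enriched on adipate or suberate but not acetate. Then examine neighboring operons and the known targets of homologs for complementary functions, such as acid activation and subsequent oxidation. Use the suberate data to map the enzymes, since a dominant mutant can mute their scores on glutarate.

Construct both single deletions and the double, in frame, in the same round. A partner that is useless alone may still be indispensable in combination. Compare replicated growth with the parent on every acid, preferring a single that equals the double. The approach requires a native, repressed pathway, and how often such pairs help is unknown.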